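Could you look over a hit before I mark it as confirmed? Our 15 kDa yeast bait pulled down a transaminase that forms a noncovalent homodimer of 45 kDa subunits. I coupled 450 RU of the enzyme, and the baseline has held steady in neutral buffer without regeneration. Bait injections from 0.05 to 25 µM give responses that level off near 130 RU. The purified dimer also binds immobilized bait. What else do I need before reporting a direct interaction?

Finish the ordinary specificity controls and, if they pass, keep the hit. Homodimers need extra handling when both orientations are negative, because the bait may recognize a site buried between the subunits. That is when you would dissociate the immobilized dimer with a short acid pulse and retest. Your assembled enzyme binds in both orientations, so the site is accessible and there is no reason to take it apart.

Subtract the reference channel and buffer blanks, then repeat the titration on a fresh surface. Confirm that an unrelated analyte does not bind the enzyme and that your bait does not bind an unrelated immobilized protein.

With one site per subunit, your theoretical maximum is 450 × 15/45 = 150 RU. A plateau near 130 RU is reasonable, since coupling usually inactivates some sites. Fit the equilibrium responses to R = Rmax × C/(KD + C), where C is bait concentration. Use the enzyme surface for this, because a flowing dimer can bridge two immobilized baits and exaggerate affinity. Report direct binding to the intact dimer in vitro.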